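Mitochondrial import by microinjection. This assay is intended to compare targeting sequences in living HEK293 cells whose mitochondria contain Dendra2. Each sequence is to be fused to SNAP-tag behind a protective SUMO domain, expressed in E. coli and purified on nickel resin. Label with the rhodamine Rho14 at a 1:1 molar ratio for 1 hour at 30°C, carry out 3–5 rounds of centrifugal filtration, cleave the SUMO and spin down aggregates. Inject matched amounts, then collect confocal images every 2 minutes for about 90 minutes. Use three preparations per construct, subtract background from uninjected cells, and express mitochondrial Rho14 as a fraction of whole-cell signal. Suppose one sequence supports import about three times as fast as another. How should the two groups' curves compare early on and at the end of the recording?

Classical import assays use radiolabelled precursors, whose label stays with the chain, has no affinity for mitochondria and does not obstruct unfolding. The question is whether rhodamine-labelled SNAP-tag behaves similarly enough.

Cationic rhodamines can accumulate in energised mitochondria, so free dye could mimic import. However, SNAP labelling is covalent and efficient, the dye is not in excess, and 3–5 filtrations at roughly tenfold each should remove nearly all unbound soluble dye. Some may stick to protein, but it would need to be a substantial share of the injected fluorescence to mask a threefold difference. A small residue would add a similar offset to both groups. Attached dye cannot carry a folded protein across the inner membrane, and aggregates are spun out.

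The cargo must also unfold to enter. SNAP-tag is a small single domain, and its label remains on one cysteine, so it can travel with the unfolded chain. Any slowing is shared by both constructs and is already included in the supposed rates. SUMO cleavage exposes the required N-terminal targeting sequence.

The readout is a fraction of a finite injected pool, so it must level off as the cytosol empties. Above the initial baseline from cytosol overlapping the mitochondrial mask, it should roughly follow A(1 − exp(−kt)), where A is the importable fraction.

Early on, the faster sequence should therefore rise about three times as steeply. Later the ratio should shrink, with both curves approaching a similar plateau if their importable fractions match. How close they are at 90 minutes depends on the absolute rates. For illustration, half-times of 10 and 30 minutes give about 100% and 88% of plateau, whereas 30 and 90 minutes give 88% and 50%. The sequences should be compared by initial slopes or fitted rate constants, since similar endpoints are compatible with a real threefold difference.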